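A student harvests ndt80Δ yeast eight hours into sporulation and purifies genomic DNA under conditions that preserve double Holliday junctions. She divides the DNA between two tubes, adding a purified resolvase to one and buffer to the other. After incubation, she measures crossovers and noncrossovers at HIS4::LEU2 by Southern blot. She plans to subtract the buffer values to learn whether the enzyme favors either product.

Question 1: When does subtracting an untreated control exaggerate crossover bias?

It does so in living arrested cells, where breaks continue and a nuclease probably cuts young intermediates that would otherwise become noncrossovers.

Question 2: Does that apply to her experiment?

It does not, because she treats purified DNA. Neither tube makes new meiotic breaks or carries out repair, so both share a fixed background.

Question 3: How should she calculate the ratio?

She should proceed as planned, dividing (enzyme crossovers − buffer crossovers) by (enzyme noncrossovers − buffer noncrossovers). A value near one indicates little or no bias.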